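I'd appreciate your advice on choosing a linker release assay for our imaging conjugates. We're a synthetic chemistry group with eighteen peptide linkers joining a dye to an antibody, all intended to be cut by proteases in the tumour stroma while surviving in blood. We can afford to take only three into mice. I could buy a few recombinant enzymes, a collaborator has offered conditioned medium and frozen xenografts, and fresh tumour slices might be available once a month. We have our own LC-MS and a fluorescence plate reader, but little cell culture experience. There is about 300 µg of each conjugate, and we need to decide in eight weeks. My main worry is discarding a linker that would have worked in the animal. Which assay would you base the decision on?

I'd base the decision on release in frozen xenograft homogenate, paired with plasma stability. It needs no cell culture and contains both tumour and host stromal proteases, so it is least likely to miss a good linker. Use the model you will image.

Homogenise several tumours cold, without inhibitors or EDTA, in 50 mM HEPES, 150 mM NaCl and 5 mM calcium chloride. Spin only gently to retain membrane proteases. Start with 5 µg conjugate in 50 µL at 1 mg/mL tissue protein, at pH 7.4 and 6.8, and sample at 0, 2, 8 and 24 hours at 37 °C. Run heparinised mouse plasma out to 72 hours, plus buffer controls. Triplicates use about 60 µg per conjugate.

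Precipitate with acetonitrile, read supernatant fluorescence and confirm the fragments by LC-MS. Pilot two conjugates first, with a free dye spike to check recovery.

Drop those that are clearly unstable in plasma and rank the rest by tumour release. Before discarding a stable but slow linker, retest it beside your leaders in MES at pH 6.5, since stroma can get that acidic and pH may change the ranking. Homogenising exposes intracellular proteases and can flatter a linker, so book fresh slices now to check your best six, counting poor release there as a tiebreaker only. Conditioned medium often lacks stromal enzymes, and recombinant proteases are better for identifying the enzyme afterwards.

For the mice, take your top two and the best one with a different cleavage preference.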